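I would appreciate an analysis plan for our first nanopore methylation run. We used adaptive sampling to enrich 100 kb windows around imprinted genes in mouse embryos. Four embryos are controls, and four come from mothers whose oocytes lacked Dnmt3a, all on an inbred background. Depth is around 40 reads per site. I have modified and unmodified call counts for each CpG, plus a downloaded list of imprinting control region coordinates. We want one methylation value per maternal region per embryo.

Hold off on filtering by that list. Its boundaries are approximate, and it may split one differentially methylated region into pieces or end it early. Whatever the instrument, strict overlap then drops informative CpGs and can make a well-sequenced locus look poorly supported. Spend most of your care on steps 2 and 3.

1. Test all sequenced CpGs first. Reasonable starting thresholds are 20 valid calls in every embryo, a difference of at least 25 percentage points, and q ≤ 0.01.

2. Draw each locus with all its covered CpGs, including nonsignificant ones, any space between listed intervals, and 1–2 kb on each side. Tally tested and hypomethylated sites inside, between and outside the intervals. You are looking for runs near 50% in controls that collapse in the mutants.

3. Unite intervals when that signature fills the space between them. Where it carries on past an edge across replicates, move the edge to the run's last CpG. Stop when the signature or coverage ends. Adding a fixed margin everywhere would mix in nonimprinted DNA, and most entries will probably need no change.

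4. Freeze the coordinates for all eight embryos. At each CpG, calculate 100 × methylated calls / total valid calls. Average every site that meets the depth threshold in all embryos, whatever its q value.

5. Present scores and CpG counts for both the downloaded and adjusted coordinates. Controls should stay near 50%, and the added sites should resemble those in well-annotated regions. Having few significant sites does not show that an imprint survived.

Experience with these adjustments is limited to a few loci in bisulfite data, and choosing edges in the embryos you score can inflate the loss. Check any change that affects your conclusions in fresh embryos, or with phased reads from a hybrid cross.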